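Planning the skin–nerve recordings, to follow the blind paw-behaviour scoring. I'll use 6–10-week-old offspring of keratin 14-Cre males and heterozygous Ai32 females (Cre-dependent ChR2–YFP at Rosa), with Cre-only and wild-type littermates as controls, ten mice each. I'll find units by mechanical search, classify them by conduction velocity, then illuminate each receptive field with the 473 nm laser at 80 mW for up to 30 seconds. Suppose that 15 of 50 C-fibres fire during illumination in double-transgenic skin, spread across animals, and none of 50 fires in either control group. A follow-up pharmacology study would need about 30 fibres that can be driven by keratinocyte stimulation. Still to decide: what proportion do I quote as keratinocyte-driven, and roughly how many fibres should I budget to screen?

Let's start with what the electrode sees. It records axonal spikes, whatever caused them, so we need to ask how blue light could make a C-fibre fire if keratinocytes contributed nothing.

Heat is the first candidate, since 80 mW for 30 seconds delivers 2.4 J and many C-fibres are heat-sensitive. But control skin absorbs essentially the same light, as ChR2–YFP adds very little absorption. With matched spot size and pigmentation, heating or ongoing activity would give similar counts in every group. Zero of 100 control fibres puts that background below roughly 3%, far short of 30%.

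The second candidate is ChR2 in the axons themselves, which neither control tests because neither carries Ai32. Leak through the stop cassette is generally very low, though, and it would have to bring nearly a third of these fibres to threshold. Keratin 14-Cre is epithelial, and passing it through the father avoids the widespread recombination caused by Cre in oocytes. So direct activation is unlikely to explain the result. Our cross already produces Ai32-only littermates, and recording a few, alongside checking sensory ganglia for YFP, would cheaply confirm this. Consistent firing within milliseconds to tens of milliseconds would make us suspicious, whereas slower, variable onset would fit a relay from keratinocytes.

We can therefore quote 30% of mechanically identified C-fibres as driven by optogenetic keratinocyte stimulation, with a 95% interval of roughly 19–44%. That figure excludes mechanically insensitive fibres and subthreshold effects. Using the same search and illumination, we should expect to screen about 100 fibres to find 30 responders. I'd budget about 130, allowing up to 160 if the true rate is near the bottom of that interval, plus any recordings lost during drug application.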